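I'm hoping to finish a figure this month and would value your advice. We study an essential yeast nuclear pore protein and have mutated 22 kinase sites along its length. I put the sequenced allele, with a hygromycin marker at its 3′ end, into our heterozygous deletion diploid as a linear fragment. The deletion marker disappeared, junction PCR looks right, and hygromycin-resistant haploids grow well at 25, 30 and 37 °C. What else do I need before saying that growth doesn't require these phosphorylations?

First, sequence the entire gene from those haploids, using genomic DNA and several independent transformants. Your diploid had a wild-type copy that could erase substitutions through recombination or repair, and your checks only locate the marker. Inspect all 22 sites, particularly the 5′ ones far from the marker. Mixed peaks suggest an extra wild-type copy. There is no dependable loss rate, so only your own reads can settle this.

Then revisit the tetrads for four viable spores and 2:2 segregation. Where resistant spores are missing, sequence the parent's integrated allele, because it may be the complete mutant.

Label each strain with what it really carries, and count restored sites as untested. If losses recur, supply the full allele with its own promoter on a centromeric plasmid, sporulate, and recover deletion haploids carrying it. Resequence them and compare with wild type on that vector.

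Once the genotype is secure, blot for reduced phosphorylation and test nuclear import kinetics. Your claim can then cover the confirmed sites under the conditions you tried.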